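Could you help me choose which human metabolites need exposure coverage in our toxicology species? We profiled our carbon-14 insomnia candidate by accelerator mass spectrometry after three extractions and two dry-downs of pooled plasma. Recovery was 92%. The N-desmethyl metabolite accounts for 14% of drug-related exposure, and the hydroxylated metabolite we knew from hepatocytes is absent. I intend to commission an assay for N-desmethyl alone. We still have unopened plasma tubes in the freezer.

Check those unopened tubes for the hydroxylated metabolite before choosing assays. Your workup could have converted it to N-desmethyl without losing radioactivity, so the 14% may represent both.

Precipitate aliquots spanning the profile once, cold, skip evaporation, and promptly run high-resolution LC-MS beside the old extract. Confirm parent plus 15.995 Da by retention time and fragmentation, then compare metabolite-to-parent ratios. If it appears only in fresh plasma, it circulates but is unquantified. You would then need calibrated, stability-controlled assays for both metabolites before deciding on coverage.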